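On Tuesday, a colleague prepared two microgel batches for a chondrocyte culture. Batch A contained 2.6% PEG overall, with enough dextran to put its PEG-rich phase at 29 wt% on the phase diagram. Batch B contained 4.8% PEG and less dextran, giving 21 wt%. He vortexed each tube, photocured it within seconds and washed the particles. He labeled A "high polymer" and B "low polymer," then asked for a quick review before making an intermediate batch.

The labels are probably backwards. They rely on equilibrium compositions, whereas curing straight after vortexing seems to fix the phases while they are still partly intermixed. Under those conditions, the total PEG in the tube predicts pellet content, so B should be richer, although by less than the ratio of 4.8 to 2.6.

He should make the intermediate at 3.7% PEG, safely within the two-phase region and with excess dextran-rich phase. It must reach the lamp just as quickly, because a long pause raises polymer content and a very long one can leave almost nothing to collect.

Next, he should swell and pack all three washed samples identically and run thermogravimetry, dividing the loss at roughly 350–425 °C by wet mass. A straight line against overall PEG, with a free intercept, will guide later recipes.

Since the evidence for this behavior is modest, a second 3.7% batch on another tie-line is worthwhile and should match the first. Matching content would not guarantee matching stiffness, which also depends on the phase volume ratio.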